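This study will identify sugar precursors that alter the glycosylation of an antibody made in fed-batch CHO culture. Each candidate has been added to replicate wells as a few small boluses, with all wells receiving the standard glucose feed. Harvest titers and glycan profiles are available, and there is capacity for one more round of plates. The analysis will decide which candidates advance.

A null will be recorded only as inactive under bolus dosing, because galactose and fucose can appear ineffective on top of full glucose. Before rejection, each will be retested by replacement. With S the usual glucose mass, every sugar feed will supply f × S of candidate and (1 − f) × S of glucose, with f doubling from about 10% to 80%. The lowest effective fraction with acceptable titer will advance. Results vary between laboratories, and sugar ratio has not been separated from dose and timing, so comparison wells will receive identical candidate doses and schedules over full glucose.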